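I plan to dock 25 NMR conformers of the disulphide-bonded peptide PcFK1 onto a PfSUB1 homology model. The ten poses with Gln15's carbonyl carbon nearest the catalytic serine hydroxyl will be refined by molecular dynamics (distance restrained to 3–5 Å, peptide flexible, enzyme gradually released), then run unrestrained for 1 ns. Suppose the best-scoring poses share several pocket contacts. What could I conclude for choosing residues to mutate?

You could reasonably use the shared contacts as your shortlist for mutagenesis. They predict which residues matter if PcFK1 binds like a substrate, with Gln15 at the cleavage position, and the mutants will test that prediction.

The restraint could create false contacts if it dragged the peptide a long way or forced it out of shape. However, you are starting from the poses already nearest the serine, 3–5 Å is an ordinary contact distance, and the disulphides brace the peptide's core. Severe local strain should also begin to relax during the unrestrained nanosecond, although that is too short to establish stable binding. I would not expect the restraint to spoil your shortlist.

Give priority to side chains that occupy the same pocket in poses from different NMR conformers and stay there after release. Substitute these individually with alanine, leaving the cysteines intact, and include a solvent-facing residue as a comparison. Weaker inhibition by correctly folded contact mutants, with little change in the comparison mutant, would support the proposed binding mode.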